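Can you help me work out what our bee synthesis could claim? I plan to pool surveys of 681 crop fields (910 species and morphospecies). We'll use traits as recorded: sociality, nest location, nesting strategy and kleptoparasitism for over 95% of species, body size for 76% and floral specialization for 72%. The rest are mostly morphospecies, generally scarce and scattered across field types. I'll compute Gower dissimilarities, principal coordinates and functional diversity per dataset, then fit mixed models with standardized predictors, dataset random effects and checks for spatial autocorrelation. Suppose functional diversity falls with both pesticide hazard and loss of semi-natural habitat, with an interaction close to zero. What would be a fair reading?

Gower dissimilarity compares each pair of species on the traits recorded for both and averages over those traits. A missing body size is therefore left out of that comparison, and the species is still placed by its sociality, nesting and parasitism, which you have for nearly all of them.

Could the gaps in size and floral specialization distort distances enough to produce your trends? The affected species would need to contribute substantially to field-level diversity and be concentrated towards one end of a stressor gradient. Yours are generally scarce and scattered across field types, and most still have four of the six traits. Their less precise positions should add a little noise, particularly little if the index is weighted by abundance, and are unlikely to create either slope.

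A fair reading is that bee functional diversity is lower where pesticide hazard is higher and where less semi-natural habitat remains, with each association holding after accounting for the other. An interaction near zero, provided its interval is reasonably narrow, means the two are approximately additive on your model's scale. You would have no evidence that they amplify each other, or that habitat buffers the decline associated with pesticides. Report the standardized slopes and intervals as associations across surveyed fields. They would support both reducing pesticide hazard and conserving habitat, since habitat-rich fields show about the same pesticide-associated decline as habitat-poor ones.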